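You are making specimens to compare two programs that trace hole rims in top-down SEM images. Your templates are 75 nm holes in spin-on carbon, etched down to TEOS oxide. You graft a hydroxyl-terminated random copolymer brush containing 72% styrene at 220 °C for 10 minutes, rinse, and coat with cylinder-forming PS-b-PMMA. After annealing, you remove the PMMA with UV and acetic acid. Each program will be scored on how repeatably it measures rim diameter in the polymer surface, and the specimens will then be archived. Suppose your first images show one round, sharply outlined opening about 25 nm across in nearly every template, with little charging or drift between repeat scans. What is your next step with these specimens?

These specimens have a narrow job, which is to give two programs a rim in the polymer surface that they can trace repeatedly. You have a round, sharp opening in nearly every template, and the images hold still between scans. The question is whether anything hidden could spoil that comparison.

The first thing I would consider is what lies beneath the opening. Depending on how the brush wets the floor and sidewalls, the PMMA cylinder may stop short of the oxide and leave a polystyrene plug. A top-down image cannot rule that out, and it would matter a great deal if you were etching the pattern into the TEOS. But you are measuring the surface rim and then archiving the specimens. A buried plug might change the darkness of the hole, but both programs would see the same contrast, so cross-sections or a new brush composition would not help you.

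Incomplete PMMA removal could matter if it left faint or ragged edges, but yours are sharp. The outline is also unlikely to be the template wall, since it measures about 25 nm rather than 75. The occasional failed template can be left out by a rule fixed before either program runs. Nor do you need an independent value for the true diameter, because a constant offset does not affect repeatability.

That leaves the beam. Polymer can shrink and collect carbon during imaging, even when charging and drift are small, so a rim could change slightly over a long series. Your stable repeat scans are encouraging, and any slow change should be visible in the measurements you will collect anyway.

I would accept the specimens as they are and go straight to acquiring the comparison images, with repeated scans of many holes at fixed, modest dose settings. Give both programs exactly the same frames, and plot diameter against scan number so that a beam-induced trend is not scored as software scatter. Then archive the specimens as planned. I am confident they suit this purpose, whatever the bottoms of the holes look like.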